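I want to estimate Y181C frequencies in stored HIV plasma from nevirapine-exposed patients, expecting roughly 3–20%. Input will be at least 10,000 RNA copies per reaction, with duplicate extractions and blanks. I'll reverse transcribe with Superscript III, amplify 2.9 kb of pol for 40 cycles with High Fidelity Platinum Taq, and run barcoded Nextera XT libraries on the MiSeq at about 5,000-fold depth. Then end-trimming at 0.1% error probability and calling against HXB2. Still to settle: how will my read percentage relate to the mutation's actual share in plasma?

Let's begin with what the sequencer counts: amplified fragments carrying a cysteine codon at RT position 181, usually TAT changed to TGT. We want each to stand for a viral genome, so we ask what else could create that G or hide it.

Suppose the plasma held no Y181C at all. We would still see some, because reverse transcriptase and polymerase both make A-to-G errors, and quality trimming cannot remove a mistake that was copied into the DNA. With a proofreading blend over 40 cycles, plus residual sequencing error, we would expect roughly a few tenths of a percent at this site. That matters for calls near 1%, but it would need to be about ten times higher to imitate our lowest expected value.

Next, we ask how many genomes the reads represent. Only some RNA from stored plasma will yield a full 2.9 kb template. If roughly a tenth does, we have 1,000 founders, and together with 5,000 reads that gives a standard deviation of about 0.6 percentage points at 3% and 1.4 at 20%. Recovery would have to fall to around a hundred templates to make the low end unreliable, and disagreement between duplicate extractions would tend to expose that.

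Could we favour one allele? A single internal substitution barely affects amplification, tagmentation or alignment to HXB2. Bias would require the mutant lineage also to carry a primer-site mismatch, which is possible in an occasional patient but unlikely to be systematic. PCR recombination shuffles linkage while largely preserving single-site frequencies.

So our read percentage should track the plasma share approximately one to one across 3–20%, with no correction factor. As rough 95% ranges, a true 3% should read about 2–4%, and a true 20% about 17–23%. We should count both cysteine codons, TGT and TGC, and treat values below about 1% as unresolved from background.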